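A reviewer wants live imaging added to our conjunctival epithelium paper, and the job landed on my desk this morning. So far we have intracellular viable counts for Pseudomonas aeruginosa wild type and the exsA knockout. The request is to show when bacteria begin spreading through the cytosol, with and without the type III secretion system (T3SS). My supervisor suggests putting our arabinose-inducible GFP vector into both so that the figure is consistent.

Matching vectors sounds like a good control, but the side effect would be lopsided. The knockout stays in vacuoles anyway, while induced wild type can secrete less and spread less often. I could hand the reviewer an artificially small difference.

The essential decision is therefore to use a T3SS-promoter GFP reporter in wild type, without arabinose. Cytosolic bacteria reliably express it, which suits this question. The knockout lacks the necessary activator and gets the inducible vector.

I'll add ten bacteria per cell, change to propidium iodide medium with 200 µg/mL amikacin at hour 3, and dilute 10% L-arabinose tenfold into knockout wells 30 to 45 minutes afterward. Hourly frames will cover hours 4 through 20. Only invaded cells excluding the dye count, and intensities from different promoters cannot be compared.

T3SS-off wild type will be invisible, so the vacuolar share will read low. For the full distribution, I'll fix parallel wells for inside/outside antibody staining. Support for the induction effect is narrow, so I'll also show my supervisor a pilot of wild-type spread with each vector.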